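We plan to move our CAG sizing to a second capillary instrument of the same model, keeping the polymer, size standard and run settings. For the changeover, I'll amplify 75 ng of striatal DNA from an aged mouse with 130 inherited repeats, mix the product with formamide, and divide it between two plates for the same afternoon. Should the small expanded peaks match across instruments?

Most people would worry that repeats migrate differently under different separation conditions, but yours are matched.

More interesting is that you are expecting fine detail from one preparation to recur. Such detail can depend on an upstream step and change when that step is redone. A seasonal feeding switch inferred from plankton RNA can vanish with another reference database, probably because each captures different transcripts. Expanded CAG peaks likewise shift and change height between PCRs, even from 10,000 genomes, possibly because few templates get copied.

For that to separate two traces, however, they must come from different amplifications. Your plates will hold the same finished product, so any bump created during PCR goes into both.

Expect matching positions and relative heights, within ordinary instrument noise. Run the plates as planned, normalise each trace to its total area, and overlay them. One reaction is enough, and you can attribute a consistent discrepancy to the electrophoresis or detection.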